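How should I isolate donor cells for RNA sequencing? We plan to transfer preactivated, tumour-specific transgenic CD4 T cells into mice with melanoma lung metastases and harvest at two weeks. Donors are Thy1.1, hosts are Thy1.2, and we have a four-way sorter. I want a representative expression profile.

Whatever you sort on becomes an entry requirement, and one based on typical specimens excludes the odd ones unseen. Prion blots have this problem: demanding the customary band shift after digestion misses protein dried on steel, which can survive without shifting.

Your natural requirement would be CD4, and the resulting profile would look too much like that of a conventional helper cell.

In this model many lung donors are CD4-negative within a week. They have more granzyme and killing activity but less cytokine co-production, so selecting on CD4 both loses cells and skews function. Skip CD4 beads. Gate live Thy1.1-positive singlets against tumour-bearing mice given no cells, then collect CD4-positive and CD4-negative donors separately, recording their proportions. Confirm that the negatives express TCRβ and lack CD8 and non-T lineage markers.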